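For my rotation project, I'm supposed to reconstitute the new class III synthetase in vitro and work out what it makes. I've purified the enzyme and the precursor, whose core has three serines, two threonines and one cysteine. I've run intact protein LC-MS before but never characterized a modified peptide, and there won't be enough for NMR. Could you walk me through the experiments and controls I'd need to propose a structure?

I'd use LC-MS to count dehydrations, chemical labeling to detect cyclization (which is mass neutral), and MS/MS with mutants to place the rings.

1. Start with 50 µM precursor, 5 µM enzyme, 2.5 mM ATP, 10 mM MgCl2 and 0.5 mM TCEP in 50 mM HEPES, pH 7.5, at 28 °C. Sample at 0, 1, 4 and 16 hours, including no-enzyme and no-nucleotide controls. Try GTP, CTP and dTTP too, since preferences vary.
2. Count water losses (18.011 Da each, up to five). Gains of 79.966 Da indicate phosphorylated intermediates.
3. Test for free cysteine with 10 mM iodoacetamide for 30 minutes in the dark. Precursor should gain 57.021 Da, while cyclized product shouldn't.
4. Separately, label remaining alkenes with 50 mM mercaptoethanol at pH 8.5 (78.014 Da each). Lanthionine consumes one dehydrated residue and labionin two. Include an overnight sample, because slow Dhb labeling can mimic labionin. Fast labeling needn't mean Dha, since labionin can activate an adjacent Dhb within its ring.
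5. Trim the leader with a protease that spares the core, then run MS/MS. Fragmentation gaps suggest ring boundaries.
6. Mutate each serine, threonine and cysteine to alanine. Labionin requires two serines and the cysteine, although mutants may switch to lanthionine, even when you only change a neighboring threonine.
7. Confirm the crosslink by acid hydrolysis, derivatization and GC-MS or LC-MS against a reference.

The enzyme may make both ring types, so analyze same-mass peaks separately. Leave stereochemistry unassigned unless you have standards.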